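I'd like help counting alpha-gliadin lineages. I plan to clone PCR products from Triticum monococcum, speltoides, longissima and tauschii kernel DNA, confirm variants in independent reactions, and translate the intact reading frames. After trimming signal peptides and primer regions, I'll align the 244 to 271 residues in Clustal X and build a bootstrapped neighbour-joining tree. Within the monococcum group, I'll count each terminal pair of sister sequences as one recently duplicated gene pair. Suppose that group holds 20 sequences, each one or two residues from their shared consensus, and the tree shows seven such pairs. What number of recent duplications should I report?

I'll follow the material through and ask what each step could add. The polymerase can introduce substitutions, and amplifying a repetitive gene family can create chimeras. One or two residues is just the scale of such errors, but confirmation in independent reactions makes them unlikely to explain these variants, so I'll accept the sequences as real.

The kernel DNA and cloning tell me nothing about which locus each sequence occupies. Two variants could be alleles rather than duplicates. Since monococcum is diploid and largely selfing, that is a small concern for one inbred plant, though a larger one for pooled kernels.

Then I come to the step that looks most neutral, the tree building. Translation discards silent differences, leaving each protein only one or two changes from the consensus in about 250 positions. If those changes are mostly unique to each sequence, the real pattern is a star, with no information about who is sister to whom. Neighbour joining nevertheless returns a bifurcating tree, settling ties through input order, rounding or trivial distance differences. It will make terminal pairs regardless. For scale, a randomly branching tree with 20 tips averages about 20/3, or 6.7, such pairs. Seven is just what I could get with no pairing signal at all.

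A pair would need shared derived changes to be credible, and even one shared residue is thin support. I expect most of these pairs to have near-zero internal branches and poor bootstrap values.

I would therefore report no duplication count from this tree, neither seven nor zero. I'd report 20 closely related variants forming a largely unresolved cluster, consistent with recent expansion or gene conversion. I'd then reanalyse the nucleotide sequences, collapse unsupported branches, and treat surviving pairs as candidates. Counting actual duplications needs locus information, such as a long-read assembly of the Gli-2 region from one inbred line.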